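Few fluorescent spots in a nucleus might be taken to mean few DNA breaks. Yet when an enzyme marks breaks using a mixture of natural and dye-bearing nucleotides, some go uncounted. The natural ones are probably incorporated so much faster that certain ends receive no dye.

A faint line on a rapid test can mislead too. Where one antibody serves for both detection and capture, surplus detector probably coats the target before it reaches the line. Each assay contains a helpful ingredient that appears to crowd out an essential one.

**Worked case**

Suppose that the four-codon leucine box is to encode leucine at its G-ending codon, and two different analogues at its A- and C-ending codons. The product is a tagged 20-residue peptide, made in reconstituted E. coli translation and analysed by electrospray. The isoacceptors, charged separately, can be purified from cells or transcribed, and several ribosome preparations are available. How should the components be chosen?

These components cannot be chosen singly, because they all sample one site, where an advantage for one is a handicap for its neighbours. A native tRNA kept for efficiency would act like the fast nucleotide or surplus detector, probably owing to its modifications. It could insert leucine at a transcript's codon, making the analogue seem a poor substrate.

Whereas those assays are corrected by dosage, the first correction here is to match the competitors. Transcribe them all, which gives cleaner splitting than replacing only the broad wobble readers. Use hyperaccurate S12 ribosomes as well. These reject an anticodon G opposite a third-position A but permit a C, so they cannot by themselves restrain native tRNAs. Begin with 10–15 µM of each charged transcript, inspect the product mass, and move any that loses its codon toward 30 µM.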